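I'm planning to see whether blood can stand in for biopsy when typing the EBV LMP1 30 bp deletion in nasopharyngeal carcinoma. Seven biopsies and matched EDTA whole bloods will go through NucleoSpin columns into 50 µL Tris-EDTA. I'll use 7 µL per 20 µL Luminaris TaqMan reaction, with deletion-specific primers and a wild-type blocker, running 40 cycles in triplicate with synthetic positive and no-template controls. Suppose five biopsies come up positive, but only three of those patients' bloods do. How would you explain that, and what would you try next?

A biopsy samples tumour cells that each carry multiple EBV genomes, whereas blood carries mostly short tumour DNA fragments in the plasma, plus rare infected B cells. Assuming you extract 200 µL of blood, 7 µL of the 50 µL eluate represents 28 µL of blood, or roughly 15 µL of plasma. At 100 copies per mL of plasma, that is only one or two copies per well before extraction losses, so a small or weakly shedding tumour could easily be missed.

Could the EDTA be interfering? The column removes the anticoagulant, and standard Tris-EDTA would contribute about 0.35 mM against several millimolar magnesium. That is too little to explain it, and the positive biopsies would have had the same amount.

So I'd read the two negative bloods as most likely having too little target, particularly if the positive bloods cross late or in only some wells. Next I'd extract 1 to 4 mL of promptly separated plasma with a cell-free DNA kit, elute in a small volume and keep the amplicon short. I'd run a total EBV assay alongside, with a spiked control for recovery and inhibition. Scarce total EBV would confirm a sensitivity limit, while plentiful EBV without the deletion would call for sequencing both samples.

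With three of five detected, a positive blood looks useful, but a negative one could not replace the biopsy.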